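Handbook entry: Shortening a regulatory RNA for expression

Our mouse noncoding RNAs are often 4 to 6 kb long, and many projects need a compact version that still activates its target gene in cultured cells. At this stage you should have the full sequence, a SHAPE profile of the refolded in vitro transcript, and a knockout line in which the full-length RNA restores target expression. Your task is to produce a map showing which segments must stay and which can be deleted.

1. Before marking anything for deletion, fold the full sequence twice, once with SHAPE and once with thermodynamics alone. SHAPE reports the dominant refolded form, in which a pairing that is transient or needs protein may be open. The usual pairing term, 2.6 × ln(reactivity + 1) − 0.8 kcal/mol, becomes a penalty above a reactivity of about 0.36. Half of an essential helix can therefore look like a disposable loop.

2. In both runs, allow any pairing distance, force only independently verified structures, and sample suboptimal folds. Distance limits exclude the contacts you need. Sampling or slightly adjusting the restrained run cannot be trusted to replace the second fold.

3. Label long-range helices shared, SHAPE-only or thermodynamics-only, and rank them by pairing probability within each class. Averaging would bury those unique to one run.

4. Test every class, since either fold can miss real helices. Four shared and three from each other class is a reasonable, untested split.

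5. Keep thermodynamics-only candidates that have reactive strands or local partners. They may pair differently in cells, which reprobing the same sample cannot exclude.

6. Note complementary segments that the SHAPE model brings close without pairing, counting the base pairs crossed between them. Separation by tens of pairs is only an unvalidated hint.

7. Mutate each strand, then combine the changes to restore pairing. Express activities as fractions of wild type. Independent defects multiply, so a double clearly above the product and both singles supports pairing. Retest weak effects at limiting expression.

8. Retain both strands of supported helices, treat untested candidates as unresolved, and assay every deletion in the knockout line. This check matters because the selection method has thin evidence and no known false-positive rate, and both folds can miss pseudoknots.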